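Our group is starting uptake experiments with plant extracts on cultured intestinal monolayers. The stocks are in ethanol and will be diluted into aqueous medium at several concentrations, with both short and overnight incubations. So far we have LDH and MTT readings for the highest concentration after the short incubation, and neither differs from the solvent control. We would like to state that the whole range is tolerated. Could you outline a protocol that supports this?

That statement requires measurements at the doses you will use. Leakage can be absent at a high, precipitating dose and severe at a quarter or an eighth of it, because the amount added need not reflect what stays dissolved.

1. Design a twofold series covering every working dose and continuing to about one eighth of the lowest. Run it all together. This matters most, so save wells only by omitting doses you will not use.

2. Prepare the dilutions in ethanol and transfer the same volume of each into medium. Set up vehicle and complete-lysis controls.

3. Read cell-free mixtures before and after a brief, slow spin, at 370 nm for flavonoids. Percentage loss is 100 × (before − after) / before. Increasing loss with dose signals precipitation. Spinning out the solids does not rescue a dose.

4. Assay LDH at each intended incubation time. Overnight damage may begin at severalfold lower concentrations.

5. Wash those monolayers and measure MTT reduction. Where the assays disagree, act on the leakage, since metabolic decline may lag behind membrane injury.

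6. Plot 100 × (treated − vehicle) / (lysis − vehicle) for LDH against dose. Move upward until a dose fails, with 10% as a reasonable cutoff, and approve only tested doses below it. Distrust any recovery further up. If the bottom dose fails, extend the series downward.

7. Mix extract with cell lysate to see whether it suppresses the LDH signal. A pass says nothing about untested doses.

8. Sample medium from the actual uptake wells for LDH, because damaged membranes can distort uptake.

Support for this pattern is limited to one plant and one cell clone, with precipitation unproven as the cause and enzyme inhibition not excluded. Fully soluble preparations are less of a concern, and some extracts will respond monotonically, so establish the curve for each.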